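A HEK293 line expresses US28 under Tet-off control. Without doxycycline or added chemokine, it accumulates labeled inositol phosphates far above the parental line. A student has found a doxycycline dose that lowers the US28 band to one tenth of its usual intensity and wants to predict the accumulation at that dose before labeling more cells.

US28 signals without ligand, and a little probably almost saturates the downstream machinery. Output then follows R/(R + K), where R is the protein fraction remaining and K gives half the plateau. Dividing by the value at R = 1 gives the background-subtracted signal fraction, S = R(1 + K)/(R + K).

With R = 0.1 and K near 0.1, expect about half the signal, five times the proportional prediction. Even undetectable receptor may signal substantially. This K rests on limited evidence, so fit yours by measuring protein and signal across doxycycline doses.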